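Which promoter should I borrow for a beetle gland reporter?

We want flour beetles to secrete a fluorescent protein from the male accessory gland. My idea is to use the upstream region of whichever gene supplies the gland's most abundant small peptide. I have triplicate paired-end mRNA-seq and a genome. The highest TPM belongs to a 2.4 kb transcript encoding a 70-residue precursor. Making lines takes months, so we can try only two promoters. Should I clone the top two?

RNA-seq reads come from fragments of RNA, and a transcript's TPM pools them wherever they originated. Your leading transcript has about 210 coding bases, so roughly nine tenths of it is untranslated. In some peptide genes, a long 3′ UTR is covered far more deeply than the coding sequence (CDS). Such a gene can head the table while yielding little peptide, and dividing by transcript length does not undo that unevenness. Yours may be fine, but rerank on CDS coverage before choosing promoters.

1. Run a splice-aware genome alignment, for example with STAR. Compare candidate CDS boundaries with the reads and repair missing or incorrect models.
2. Restrict counting to each precursor's CDS, from start through stop. This is the crucial change, because the usual exon setting includes UTRs. Give multimapping reads fractional weights and report indistinguishable paralogues together.
3. Set depth = aligned CDS bases / CDS length, with overlapping mates counted once. Whole-fragment counts would flatter short CDSs. Also avoid mapping to extracted CDSs, as yours is about one fragment long.
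4. In each replicate, compute 1,000,000 × depth / summed depth of all coding genes. Rank by the average.
5. Keep ordinary TPM for comparison, and calculate 3′ UTR depth / CDS depth. There is no standard cutoff, so use comparably long transcripts from the same library. A library-wide skew points to degraded, poly(A)-selected RNA. A lone outlier points to that gene's biology, annotation or mapping.
6. Examine the tracks for all front-runners and sharp rank changes. Check that the mature peptide has coverage, and follow the CDS ranking when UTR reads account for the conflict.

Take your two promoters from the resulting leaders, ideally after confirming their peptides in the secretion by mass spectrometry. The approach has thin evidence behind it, does not work with 3′-tag libraries, and cannot see differences in translation, processing or stability. You will still need to test each cloned promoter.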